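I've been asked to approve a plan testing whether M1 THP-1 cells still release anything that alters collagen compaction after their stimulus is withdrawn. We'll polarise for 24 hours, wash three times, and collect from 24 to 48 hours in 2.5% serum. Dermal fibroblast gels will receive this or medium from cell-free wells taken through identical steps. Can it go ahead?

Residual LPS on the plastic is the obvious objection, but the washes and identically treated cell-free wells address it. What catches my eye is the unsampled first day. When a response surges and subsides, a later collection understates it. Here the wash will remove the early TNF-α, IL-1β and IL-18, a loss that can erase compaction differences between macrophage subsets.

For that to mislead me, though, my conclusion would have to cover the period I discarded. We are asking only what the cells release after withdrawal. The burst will presumably happen, but whatever its size, it falls outside the question, and second-day medium is exactly the material I need.

I'll approve the plan as written: wash at 24 hours, collect at 48 and treat the gels.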